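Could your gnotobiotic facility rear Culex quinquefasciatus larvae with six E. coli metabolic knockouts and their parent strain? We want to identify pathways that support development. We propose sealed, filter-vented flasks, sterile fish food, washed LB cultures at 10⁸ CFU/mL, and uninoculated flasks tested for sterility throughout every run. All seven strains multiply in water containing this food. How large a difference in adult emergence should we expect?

Stray microbes are most people's first worry, but your sealed flasks and sterility controls address that. I'm more interested in how much ready-made material enters each flask. When the background supplies what a gene normally contributes, genotypes tend to look alike. Mice with an overactive immune sensor, for instance, can show ordinary intestinal levels of the signal IL-18, probably because gut microbes elicit it in mutant and normal animals alike.

Your background would be a meal of LB-grown cells. In Aedes aegypti, your proposed dose can make substantially defective knockouts indistinguishable from wild type, probably by feeding the larvae directly. For Culex this is only a suspicion, but you might see no difference and dismiss a relevant pathway.

To find out, let us pilot the parent at 10³, 10⁴, 10⁶ and 10⁸ CFU/mL, then test all six mutants at the lowest dependable dose, ideally 10³, with 10⁸ beside it. We would plate water and washed larvae to detect poor growth or colonization. If masking occurs, an affected mutant should colonize normally yet yield fewer adults at the low dose, and be rescued at the high one.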